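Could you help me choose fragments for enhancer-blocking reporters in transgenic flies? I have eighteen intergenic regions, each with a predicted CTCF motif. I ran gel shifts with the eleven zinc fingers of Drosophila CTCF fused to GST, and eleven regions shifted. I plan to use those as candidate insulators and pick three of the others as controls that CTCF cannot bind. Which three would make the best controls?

Hold off choosing, because any of those seven could be a real site. The isolated fingers of fly CTCF can miss DNA that the whole protein binds, so your controls might recruit CTCF after all. Express full-length GST-CTCF in E. coli, which yields active protein, and check that it is intact. Titrate it against all seven, including GST alone, a known site and an unrelated probe. With clean controls, any region that shifts joins your candidates. Draw your reporter controls only from regions that remain unshifted throughout a titration that shifts the known site.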